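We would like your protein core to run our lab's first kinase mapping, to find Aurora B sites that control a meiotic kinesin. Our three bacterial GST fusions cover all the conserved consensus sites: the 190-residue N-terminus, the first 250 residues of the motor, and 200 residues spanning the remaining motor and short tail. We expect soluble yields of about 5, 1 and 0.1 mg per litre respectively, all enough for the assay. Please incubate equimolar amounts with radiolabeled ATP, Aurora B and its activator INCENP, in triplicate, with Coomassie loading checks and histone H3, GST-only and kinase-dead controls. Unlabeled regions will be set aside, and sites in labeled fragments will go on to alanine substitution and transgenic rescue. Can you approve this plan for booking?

Because unlabeled regions will be dropped for good, what matters most is whether a blank lane would mean the same thing for each fragment. Unequal substrate amounts are covered by equimolar input and Coomassie staining. Labeling of the tag or by a contaminating kinase is covered by your GST-only and kinase-dead controls. Cutting the motor could expose normally buried sites, but your rescue experiments will test whether those positives matter.

That leaves the fiftyfold range in yield. To supply equal moles, the last fragment must come from fifty times as much culture as the first. It may therefore bring more elution buffer or, if concentrated, more bacterial contaminants, including chaperones that consume ATP. Either could suppress labeling in that tube alone, while histone H3 in its separate tube would look perfect. Triplicates would simply repeat the effect.

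The low yield also says something about the substrate itself. From known kinesin structure, the motor is a single fold built around a shared beta sheet, and your boundary at residue 250 cuts through it. Both halves may misfold, and the poorly soluble one is especially likely to be recovered as small aggregates or bound to chaperones. A tail site that is freely accessible in the intact kinesin could then be hidden by the broken motor attached to it, despite a normal band on a denaturing gel. I cannot say that this will happen, but it is a substantial risk, and flexible tails are plausible places for Aurora B regulation.

Mixing H3 into that reaction would reveal inhibition, but would not reveal a hidden site. Freeing the tail from the partial motor should address both problems, since it will probably express better and purify more cleanly.

I would approve the booking once you add a GST fusion of the tail alone, run alongside your three fragments with the controls you proposed. Take labeled sites forward as intended, but score a blank from either split-motor fragment as untested, and keep its conserved motor sites on your list for alanine substitution.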